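An electrophysiologist would reasonably assume that resting old and young rat brain slices equally makes a fair comparison. But the ability to weaken synapses emerges over hours after cutting, and more slowly in old tissue, for reasons still unsettled. A deficit at four hours has largely gone by six.

In general, a timetable that suits the quicker specimen can understate what the slower one can do.

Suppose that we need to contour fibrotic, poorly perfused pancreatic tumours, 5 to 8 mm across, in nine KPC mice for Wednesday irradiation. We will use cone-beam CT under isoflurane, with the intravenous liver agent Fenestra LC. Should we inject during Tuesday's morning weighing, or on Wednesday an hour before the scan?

The second option gives a slowly supplied tissue very little time, and an unfinished response is easily taken for an absent one. The tumour is our aged slice, and the interval after injection is its rest period. At one hour we would mainly see vessels, and wrongly decide that the agent cannot mark the target.

Choose Tuesday. Despite their dense stroma, KPC tumours accumulate Fenestra LC and are patchily bright at 24 hours, in places as bright as liver. The mechanism is unknown, and the evidence is too thin to supply a brightness threshold.

1. Inject the supplier's dose about 24 hours ahead, confirming enhancement first in a few mice with known tumours.
2. Scan at 60 kV and 0.8 mA with 1440 projections.
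3. Distinguish the uneven mass from liver and spleen by shape and position, and include its dim regions.
4. Check the remaining contrast before reinjecting, since one dose can last at least six days.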